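A yeast geneticist ordinarily takes lower enrichment to mean less protein bound to DNA. However, when enrichment is calculated against a freely diffusing DNA-cutting enzyme, a mutation that makes this control more abundant lowers the score even where binding persists.

Similarly, tendon fibrils treated with methylglyoxal start with a shortened molecular repeat. Their percentage extension is then larger even if they finish at the control spacing. Either result reflects a displaced standard of comparison.

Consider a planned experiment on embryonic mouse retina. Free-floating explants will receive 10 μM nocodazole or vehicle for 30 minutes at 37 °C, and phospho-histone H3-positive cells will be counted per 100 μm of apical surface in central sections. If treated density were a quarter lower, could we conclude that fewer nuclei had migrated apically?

Here too, the standard belongs to the treated specimen. Surface length occupies the position of the control enzyme, and any increase would masquerade as missing mitoses.

In cerebral wall explants, brief nocodazole can thin the tissue and lengthen the apical surface 1.2–1.3-fold, reducing density about 20%. Results are mixed even there, so in retina this is a suspicion to be tested. Trace the surface between identical landmarks before and after exposure, divide the treated length ratio by the vehicle ratio, and multiply treated density by that factor. If it were 1.25, a density at 75% of control would become about 94%. Only that remaining 6%, if it exceeded the combined measurement uncertainty, could suggest impaired migration.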